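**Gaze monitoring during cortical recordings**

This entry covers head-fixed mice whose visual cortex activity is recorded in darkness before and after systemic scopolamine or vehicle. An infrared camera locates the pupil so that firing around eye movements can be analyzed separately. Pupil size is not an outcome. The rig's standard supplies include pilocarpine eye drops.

1. **Pair pilocarpine with brimonidine 0.2%/timolol 0.5%.** Scopolamine blocks the sphincter's muscarinic receptors, so pilocarpine alone tends to leave the pupil too wide, and increasing it risks systemic effects. Brimonidine relaxes the opposing dilator by limiting noradrenaline release.
2. **Use both for all recordings, including vehicle and pre-injection periods.** Otherwise, changes in firing caused by the drops would be credited to scopolamine.
3. **Rehearse in darkness under scopolamine.** Evidence for the pairing is informal, and the amounts are provisional. Try 1–2 μL of brimonidine/timolol, then 1–2 μL of 1–2% pilocarpine five minutes afterward, and wait about 15 minutes.
4. **Remove excess fluid after each drop, and use the minimum that sustains tracking.** Absorbed brimonidine can cause sedation, which alters cortical activity, and timolol can lower heart rate.
5. **Note alertness and temperature, and check vehicle mice against pilocarpine alone.** This helps show whether the added drops disturb your recordings.
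6. **Include pupil diameter in the gaze calibration.** Matching the drops does not ensure matching pupils.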